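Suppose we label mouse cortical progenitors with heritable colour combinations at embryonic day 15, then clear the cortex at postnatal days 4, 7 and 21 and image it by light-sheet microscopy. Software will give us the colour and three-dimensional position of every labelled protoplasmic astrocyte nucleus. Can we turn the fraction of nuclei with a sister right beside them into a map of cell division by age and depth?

Start from how a close pair, or doublet, enters the image. Mitosis creates two neighbouring nuclei, which count until they part. At a roughly steady rate,

number of doublets ≈ divisions per day × mean days spent together.

Doublets can therefore stand in for divisions only if time together is brief and similar across samples. But sisters move apart less at day 7 than at day 4. Moreover, about a fifth of these astrocytes occupy doublets at all three ages, although clone growth levels off after day 7. Doublets occur at every depth, while recent divisions lie mostly in upper layers. Your map would inflate late proliferation and conceal that bias, however sharp the images.

Since positions cannot supply the missing duration, measure proliferation independently. Inject EdU 24 hours before fixation, or stain for Ki67, and calculate for each age and depth:

proliferation index = marker-positive labelled astrocytes ÷ all labelled astrocytes.

Build the division map from this index. Report doublets separately as spatial arrangement, stating a cutoff such as 6 µm between sister nuclei.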